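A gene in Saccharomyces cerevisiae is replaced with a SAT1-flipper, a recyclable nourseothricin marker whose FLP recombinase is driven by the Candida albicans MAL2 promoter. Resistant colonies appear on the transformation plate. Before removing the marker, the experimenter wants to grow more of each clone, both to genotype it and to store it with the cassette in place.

**1. How should the clones be expanded?**

Grow them on YPD agar with 10 or 75 µg/mL nourseothricin, choosing a dose that stops the untransformed parent. Spread single colonies into patches of about 2 × 2 cm, incubate for one to two days at 28–30 °C, and scrape up the cells for DNA and glycerol stocks.

**2. Why would an overnight culture be a worse choice?**

S. cerevisiae carrying this cassette grows poorly in nourseothricin broth, even though it grows on selective plates, so a correct clone can look like a false positive. Leaving the drug out lets cells that have lost the cassette accumulate, because the promoter leaks even on glucose. That leak may also explain the poor growth, but this is untested.

**3. How can you tell whether the cassette has stayed in?**

Plate equal volumes of a diluted suspension with and without the drug, and divide the selective count by the nonselective count. Also use flanking primers to look for the shorter excision product, since a mixed population still passes junction PCR.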